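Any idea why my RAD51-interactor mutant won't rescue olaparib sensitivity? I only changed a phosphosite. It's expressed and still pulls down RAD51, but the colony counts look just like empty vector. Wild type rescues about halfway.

My best bet is that the site matters for something beyond RAD51 binding, such as recruitment to damage or filament stabilization. A pull-down would miss that. With wild type only rescuing halfway, though, you could also be missing partial activity.

1. The mutant may have a real repair defect. Stain for RAD51 foci in EdU-positive cells about four hours after 5 Gy, alongside wild type and empty vector. Missing foci suggest defective loading or stability, while persistent foci at 24 hours suggest a later block. If both look normal, test fork protection with DNA fibers.
2. It may be mislocalized, since lysis lets separated proteins meet. Check nuclear staining and chromatin recruitment after olaparib.
3. Expression may be patchy or lost during colony growth. Check individual cells at plating and at the endpoint, and use matched stable pools if they differ.
4. The assay window may be too narrow. Try roughly 10 nM to 3 µM olaparib, normalizing each line to its own untreated plating efficiency.
5. If your protein contacts RAD51 at more than one site, a surviving contact could sustain the pull-down while the one needed for rescue is lost. Compare wild-type and phosphosite mutant binding with the other site disabled, ideally in the construct you use for rescue.

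I'd start by co-staining your tag and RAD51, which addresses the first three together, and sequence the whole construct if you haven't. Then compare alanine and phosphomimetic versions. Rescue by the mimic supports a need for phosphorylation, but failure is inconclusive because acidic residues often mimic phosphate poorly.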